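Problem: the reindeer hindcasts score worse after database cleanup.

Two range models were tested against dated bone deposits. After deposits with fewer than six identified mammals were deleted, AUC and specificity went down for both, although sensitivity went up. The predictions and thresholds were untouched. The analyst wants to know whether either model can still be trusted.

The deletion probably shifted testing toward predicted-suitable areas, removing easy true negatives together with missed presences. This pattern is not established for all species, so confirm it: compare the proportions of deleted and retained deposits predicted suitable, separately with and without reindeer. Higher proportions among retained deposits explain the specificity and sensitivity changes. Restore everything, then raise the species minimum stepwise to about five or ten, reporting counts and prevalence and stopping if either class becomes scarce. Check whether the same model leads at every step. Lower AUC alone does not demonstrate failure.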